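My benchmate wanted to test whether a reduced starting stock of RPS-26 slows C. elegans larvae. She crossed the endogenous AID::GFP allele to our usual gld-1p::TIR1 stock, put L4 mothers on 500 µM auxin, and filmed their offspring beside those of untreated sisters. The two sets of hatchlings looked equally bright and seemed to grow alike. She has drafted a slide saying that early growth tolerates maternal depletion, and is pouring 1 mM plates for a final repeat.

The slide is unsupported, because equally bright hatchlings give no sign that anything was depleted. The repeat is unlikely to help either. With *gld-1p*, RPS-26 at hatching can remain normal even when mothers spend their whole lives on 1 mM auxin.

Her effort should go into a new cross, making the allele homozygous with *sun-1p::TIR1*, which works in both germline and early embryo. She should then expose mothers to 250 µM IAA from L4 for 24 hours at 25°C, keep the untreated sisters, and move 1.5- to 2-fold embryos to auxin-free chambers with food.

Success will be hard to see by eye, at roughly 10-15% less signal. She needs background-subtracted fluorescence divided by area at hatching, from around 100 larvae per condition across three experiments. Once that drop is confirmed, she can compare log-volume slopes at 2.5-6 hours, before recovery during L1 erases the slowdown.

Support for the negative *gld-1p* verdict is limited, and its cause is unknown. Running both drivers under identical treatment would check it in her hands.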